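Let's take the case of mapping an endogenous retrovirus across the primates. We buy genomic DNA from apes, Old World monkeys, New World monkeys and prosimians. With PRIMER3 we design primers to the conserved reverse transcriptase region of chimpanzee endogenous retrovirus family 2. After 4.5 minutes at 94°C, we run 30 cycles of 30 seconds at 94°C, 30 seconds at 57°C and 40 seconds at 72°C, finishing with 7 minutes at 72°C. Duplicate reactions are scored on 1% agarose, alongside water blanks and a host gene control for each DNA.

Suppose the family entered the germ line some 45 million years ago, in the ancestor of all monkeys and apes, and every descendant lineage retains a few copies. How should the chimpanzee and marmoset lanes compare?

We should expect a clear band from chimpanzee, but probably a faint band or none from marmoset, even though both carry the family.

Our primers match chimpanzee sequence. Reverse transcriptase is conserved while a virus replicates, but copies stranded in a host genome generally decay at the neutral rate. At roughly 0.15% per million years along each branch, some 40 million years of separation gives about 12% divergence. That means two or three mismatches in a typical 20-base primer, and under a 1% chance that both primers match a given copy perfectly. Each mismatch can lower the melting temperature by several degrees, and one at the 3′ end can block extension. At 57°C, with only a few copies available, we would need a fortunate match to get good amplification.

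The host gene control would confirm only that the DNA is amplifiable, so a blank lane could mislead us into dating the invasion too recently. Before scoring absence, we should try degenerate primers at lower annealing temperatures, sequence the products, and search the marmoset genome.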